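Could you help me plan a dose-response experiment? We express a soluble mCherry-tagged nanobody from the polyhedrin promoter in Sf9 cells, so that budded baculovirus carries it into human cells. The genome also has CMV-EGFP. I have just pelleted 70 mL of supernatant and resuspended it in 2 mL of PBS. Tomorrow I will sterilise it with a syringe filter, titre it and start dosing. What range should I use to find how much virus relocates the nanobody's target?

Your red signal comes from nanobody caught between nucleocapsid and envelope during budding, whereas green comes from delivered DNA. Filtering a concentrate can remove much of the protein delivery while barely changing the titre, possibly by shearing the envelope. Your curve would then make a good nanobody look weak.

So drop tomorrow's filtration. Aliquot the stock aseptically as it is, keep it at 4 °C and use it within two weeks. Culture a sample, and remake the batch if anything grows. Next time, put the clarified supernatant through 0.45 µm PVDF before pelleting, and stay sterile from there.

To choose the range, spin serial dilutions onto HEK293T cells at 600 × g for 30 minutes. Measure mCherry by flow cytometry at 4–8 hours and EGFP in parallel wells at 24 hours. Transducing units per mL equal 0.1 times the cell number, divided by the mL of stock giving 10% green cells. Cover doses from barely detectable to maximal mCherry, and plot relocation against delivered mCherry as well as virus dose.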